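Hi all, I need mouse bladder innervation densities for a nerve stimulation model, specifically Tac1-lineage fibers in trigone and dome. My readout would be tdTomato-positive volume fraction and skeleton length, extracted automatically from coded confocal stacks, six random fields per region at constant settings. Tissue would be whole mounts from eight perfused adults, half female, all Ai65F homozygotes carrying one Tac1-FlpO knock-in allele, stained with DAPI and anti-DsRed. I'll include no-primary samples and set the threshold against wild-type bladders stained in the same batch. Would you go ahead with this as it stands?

A dense red network, richer in trigone than dome, would look like Tac1-lineage innervation. Autofluorescent elastic fibers or nonspecific antibody binding could give a similar picture, but the no-primary samples and stained wild-type bladders cover those. Coding, random fields and automated extraction leave little room for observer bias.

The same picture could also arise if the reporter made some tdTomato without Flp. Ai65F places a strong promoter upstream of an FRT-flanked stop cassette, and such cassettes need not be perfectly tight. These animals carry two copies, and anti-DsRed would amplify any low-level expression. Wild-type tissue has no reporter to leak, so a threshold set against it could pass that signal. Omitting the primary does not help, since the antibody would be detecting real tdTomato. Leak in smooth muscle would inflate volume fraction, while leak in unrelated axons or their glia would also survive skeletonization. Because tissue composition differs between regions, even the regional contrast could be affected. This is a risk rather than an established fault, but none of the listed controls measures it, and the densities will enter the model directly.

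Sparse labeling, conversely, could reflect incomplete recombination or poor antibody penetration. Ai65F needs only Flp, so no second driver is missing. Two reporter copies give FlpO two chances to label a cell, and native tdTomato fluorescence reduces dependence on penetration. Labeling from transient developmental expression is also acceptable, because the stated target is the lineage.

The gap worth closing is therefore Flp-independent signal. Before processing the eight animals, stain bladders from two or three Ai65F homozygotes lacking FlpO, including both sexes, alongside wild types, and run both regions through the same imaging and extraction. If they match wild type, proceed unchanged. If they show dim additional signal, set the threshold against these reporter-only bladders instead. If they show fibers too bright to separate from Flp-dependent labeling, change the reporter before collecting densities for the model.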